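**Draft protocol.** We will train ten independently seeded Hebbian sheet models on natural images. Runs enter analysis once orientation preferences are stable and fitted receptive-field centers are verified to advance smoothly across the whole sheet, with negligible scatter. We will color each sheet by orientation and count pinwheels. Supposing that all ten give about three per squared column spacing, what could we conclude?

**Comments.** A lucky initialization is the obvious worry, but agreement among ten seeds would answer it.

The protocol also lets a model's own layout represent cortex. That misleads when the layout is free to depart from visual space. In topographic ICA, far-apart clusters can view one location at different orientations, so domains on the grid dissolve when units are plotted at their centers.

Here, however, every analyzed run has verified smooth global retinotopy. A domain on the sheet is therefore a domain in the visual field, and the sheet map is appropriate. The result would support a primate-like pinwheel density, though it would not show that cortex learns by this rule. Proceed as drafted:

1. Color each sheet cyclically by orientation, modulo 180°.
2. Measure column spacing and count pinwheels on the sheet.
3. Report density and its spread across seeds beside the primate value.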